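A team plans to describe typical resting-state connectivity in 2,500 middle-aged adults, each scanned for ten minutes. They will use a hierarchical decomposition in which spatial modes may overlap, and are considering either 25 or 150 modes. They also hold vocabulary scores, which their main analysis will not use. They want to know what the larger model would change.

**1. Will connectivity vary more between people at 150 modes?**

It can instead become far more similar when stochastic PROFUMO is used in a cohort this large, with short or long scans. On thinner evidence, it can also become sparser. Coarse modes merge temporally distinct subcomponents, while larger fits keep the broad networks and add modes that represent most subcomponents better. The added similarity may reflect fewer spurious edges or stronger shrinkage toward the group prior.

**2. Will they get 150 usable modes, and how should they proceed?**

They may not. Classic PROFUMO can eliminate all but about 40, so they should use the stochastic version, although switching may not suffice. The following settings are workable defaults rather than proven improvements.

They should smooth to 5 mm FWHM and fit both sizes, allowing four to nine days on 10 cores and 90–100 GB for the larger. Next they count non-empty, non-artefactual modes for the group and for individuals. Subject-to-group map similarity below about 0.1 counts as noise, and above 0.99 as reversion to the prior. If few extras remain, they keep 25 or review what may affect survival: sample size, modest smoothing, uniform smoothness across cortex and subcortex, and avoiding subject-level SVD reduction.

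They then pair maps across fits, retaining matched modes, added modes and the edges between them. Connectivity is the Fisher-transformed partial correlation, with a Tikhonov parameter of 0.01.

**3. Should the more consistent fit win?**

Similarity does not prove accuracy. Before resting any claim on it, they should regress both map sets onto split halves of held-out participants' data without the connectivity prior. They compare consistency and identification of individuals, for all edges and for matched modes alone, and disregard consistency if the gain disappears or identification worsens. As a working rule, they should adopt whichever fit better predicts vocabulary under cross-validation.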